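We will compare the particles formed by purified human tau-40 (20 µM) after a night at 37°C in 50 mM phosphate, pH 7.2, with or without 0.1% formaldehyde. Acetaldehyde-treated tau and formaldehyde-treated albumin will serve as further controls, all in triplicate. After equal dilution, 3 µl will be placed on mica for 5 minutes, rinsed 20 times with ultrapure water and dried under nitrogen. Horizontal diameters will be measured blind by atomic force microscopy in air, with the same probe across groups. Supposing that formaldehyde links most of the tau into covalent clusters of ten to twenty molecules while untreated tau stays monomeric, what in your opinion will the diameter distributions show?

A tau monomer contains roughly 55 nm³ of protein, equivalent to a sphere 5 nm across, while ten to twenty molecules would make one of 10–13 nm. A probe of 10 nm radius would broaden these to roughly 20 and 30 nm. Flattening will alter both figures, but the shared probe should compress the difference without erasing it.

Deposition and drying could themselves create clumps. To explain your comparison, though, they would have to act selectively on treated tau. Rinsing removes salt and unbound protein before drying, covalent clusters survive it, and untreated tau shows whatever clumping the handling causes. The practical limit is crowding. In five minutes, tau diffuses roughly 100 µm, so a 20 µM sample could deliver about a million molecules per square micrometre, against roughly ten thousand for a monolayer. Dilution to a few nanomolar brings that down to a countable hundred or so.

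The histogram also counts particles, whereas your supposition concerns mass. If 90% of the tau forms 15-mers, there are six clusters for every ten remaining monomers, and the clusters reach the mica perhaps half as fast. Modified lysines may also weaken their adhesion, although flattened monomers are more easily overlooked. These effects could leave a substantial small-particle peak, but hiding the clusters would require almost none to stick, which is unlikely for particles with so many contacts.

I expect formaldehyde-treated tau to show a broader distribution with a clear population of larger particles, roughly 1.5 to 2 times as wide as untreated tau, reflecting clusters formed in solution. Acetaldehyde-treated tau and treated albumin will probably remain near their monomer sizes. Compare whole distributions, since residual monomers could hold down the median, and record heights as confirmation. The diameters will reveal clustering, but will not give the number of molecules per cluster.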